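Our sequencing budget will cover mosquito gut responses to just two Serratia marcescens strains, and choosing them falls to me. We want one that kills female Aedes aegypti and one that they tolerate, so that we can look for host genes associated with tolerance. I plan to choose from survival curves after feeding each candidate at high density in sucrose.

Everything downstream rests on the word "tolerate", and that can depend on the cup. A separate water supply keeps these infected females alive longer, with a far bigger benefit for certain strains. Screening on suspension alone could thus give me a contrast that changes once the housing does.

I will screen every candidate and a sterile sugar control both with water and without, and bring both sets of curves to our meeting. I will favour a pair that separates clearly in each, and record water access on every sample we send for sequencing.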